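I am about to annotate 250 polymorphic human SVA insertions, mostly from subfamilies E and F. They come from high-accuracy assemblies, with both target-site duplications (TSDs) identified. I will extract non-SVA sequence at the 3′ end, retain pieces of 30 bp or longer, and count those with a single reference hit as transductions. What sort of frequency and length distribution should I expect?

Your answer will depend on two pass-or-fail tests applied before any candidate is examined. When some real cases cannot pass, the count falls and the survivors look more uniform than they should. Biochemists meet this when they require two proteins each to pull the other out of an extract. True partners often work in only one direction, possibly because a tag is hidden, and so get rejected.

Your equivalents are segments too brief to map and segments present at several loci. Expect an underestimate, with an artificial edge at 30 bp and too few families of related insertions. I can't predict the size of the shortfall. With inclusive curation, around three in ten is a rough guide, though the evidence is limited.

Real SVA transductions extend down to about 9 bp, and the shortest are often simply the parent's TSD. Keep them, align each whole insertion to likely parents with their flanks, and look for the extra bases immediately after the parent's tail. Leave unmatched pieces unresolved. With multiple hits, discount those ending in poly(A) or enclosed with an SVA between TSDs, since these are probably other transduced copies. The original locus lacks those features and is usually present in chimpanzee.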